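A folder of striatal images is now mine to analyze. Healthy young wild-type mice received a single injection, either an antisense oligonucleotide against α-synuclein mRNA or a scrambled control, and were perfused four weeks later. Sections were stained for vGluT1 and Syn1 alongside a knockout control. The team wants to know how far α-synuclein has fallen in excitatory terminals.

Syn1 can overstate loss when α-synuclein aggregates and residues 91–99 become hidden, which is why fibril-seeded tissue calls for confirmation with a C-terminal antibody. These healthy mice received only an oligonucleotide, and knockdown simply reduces synthesis. With nothing driving aggregation, I can read weaker staining as less protein and proceed with Syn1 alone. I will define terminals by vGluT1, subtract background, and average their intensities within each animal. Then I will report the knockdown as 100 × (1 − antisense mean / scrambled mean), with mice as the replicates.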